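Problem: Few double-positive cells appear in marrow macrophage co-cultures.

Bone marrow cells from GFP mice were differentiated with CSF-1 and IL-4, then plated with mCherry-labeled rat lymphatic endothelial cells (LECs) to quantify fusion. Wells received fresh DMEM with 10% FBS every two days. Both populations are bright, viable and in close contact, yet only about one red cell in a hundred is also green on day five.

The common response is to feed more often or enrich the medium, but continued serum exposure can nearly eliminate the fusion signal. Restrict serum to the attachment period. With differentiated marrow cells, expect roughly a tenth of LEC-labeled cells to become double-positive.

1. Prepare marrow with three days of CSF-1, followed by three days of CSF-1 plus IL-4, each at 10 ng/mL.
2. Plate 1:1 with LECs in 10% FBS overnight.
3. Remove the serum with three washes of DPBS lacking calcium and magnesium.
4. Add low-glucose DMEM containing 10 mg/mL fatty-acid-free, low-endotoxin BSA. Withhold serum and endothelial growth factors for five days. No feeding schedule is established, so if the medium acidifies, exchange part for the same formulation in every serum-free well.
5. Among live singlets, report double-positive cells as a percentage of all mCherry-positive cells.

Retain a 10% FBS well as the negative control. Engulfment of dying LECs can inflate the count, so check survival in starved monocultures and verify that hybrids show several intact nuclei within uniformly two-colored cytoplasm.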